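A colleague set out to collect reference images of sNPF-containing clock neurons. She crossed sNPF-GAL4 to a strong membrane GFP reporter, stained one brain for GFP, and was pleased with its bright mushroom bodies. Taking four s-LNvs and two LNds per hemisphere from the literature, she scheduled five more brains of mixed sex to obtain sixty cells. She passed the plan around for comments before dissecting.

Five brains may yield no labeled clock cells at all. Her numbers describe the peptide, whereas this driver can be bright in mushroom bodies and undetectable in clock neurons. Even with antibody-stained 40xUAS-mCD8::GFP, a realistic expectation per hemisphere is about zero in females and below 0.5 of each class in males. That guidance comes from limited work on one line, and it does not establish a sex difference.

She should first pilot each sex separately, fixing around ZT20, finding the neurons by Timeless and PDF staining, and only then reading GFP. With r positives per hemisphere and a fraction f of hemispheres countable, k cells require about k/(2rf) brains.

If r is close to zero, her reference images call for a different driver, checked in the same way. Alternatively, she can document the rarity: n brains without positives put the 95% upper limit on the fraction of labeled brains at 1 − 0.05^(1/n). She should list animals, hemispheres, identified cells and positives, without interpreting missing GFP as missing peptide.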